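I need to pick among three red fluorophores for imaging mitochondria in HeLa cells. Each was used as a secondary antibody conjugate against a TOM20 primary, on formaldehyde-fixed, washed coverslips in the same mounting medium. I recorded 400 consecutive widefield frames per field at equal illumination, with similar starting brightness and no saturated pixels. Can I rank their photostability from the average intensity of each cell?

The standard approach is to average each cell, and its weakness is that it counts fluorescence wherever the label ends up. That matters in living cells, where illuminated mitochondria can lose dye to the endoplasmic reticulum and leave the average misleadingly high. Your fluorophores, however, are attached to antibodies bound in fixed cells. They stay put, so the cell average is a sound measure of fading, and you can go ahead.

Draw one outline per cell and a neighboring empty region, and use them throughout the stack after checking for stage drift. With C as the cell mean and B as the background, calculate [C(n) − B(n)]/[C(1) − B(1)] for each frame n. Report the number of frames to 20% loss and the fraction remaining at frame 400, showing the spread across cells and coverslips.

Use fields that were not already exposed during lengthy focusing or a neighboring acquisition. The conjugate that declines most slowly is your most photostable choice for this mounting medium and illumination.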